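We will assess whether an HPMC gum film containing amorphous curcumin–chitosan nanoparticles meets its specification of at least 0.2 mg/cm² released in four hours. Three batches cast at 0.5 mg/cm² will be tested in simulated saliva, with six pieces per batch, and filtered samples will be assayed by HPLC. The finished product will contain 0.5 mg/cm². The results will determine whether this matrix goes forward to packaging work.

Released mass per area will be calculated as concentration times medium volume, plus drug removed in earlier samples, divided by film area. Each batch will be compared directly with the specification. HPMC films of these particles can release less total curcumin when the loading is raised, so these data could not qualify a stronger film. Here the tested loading is the product's own, and nothing is being extrapolated. No high-loading arm or alternative matrix is needed. If all three batches meet the specification, the HPMC film will proceed to packaging.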